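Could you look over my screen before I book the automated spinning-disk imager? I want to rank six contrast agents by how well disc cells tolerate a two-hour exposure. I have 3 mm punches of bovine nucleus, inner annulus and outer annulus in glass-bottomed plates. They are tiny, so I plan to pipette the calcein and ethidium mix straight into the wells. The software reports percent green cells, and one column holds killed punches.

Run as written, your screen could condemn harmless agents. Even in tiny punches, living outer annulus cells can remain unlabelled by Calcein AM while ethidium marks the dead, turning roughly 90% viability into low single digits.

After exposure, incubate all punches in 1 mg/mL Collagenase P for 1 hour at 37°C, then add dyes in fresh serum-free medium. Also reserve wells for freshly dissected, unexposed tissue from each region, processed alike. Your killed column cannot detect missing green signal. Rank the agents only if those fresh wells all exceed about 85%.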